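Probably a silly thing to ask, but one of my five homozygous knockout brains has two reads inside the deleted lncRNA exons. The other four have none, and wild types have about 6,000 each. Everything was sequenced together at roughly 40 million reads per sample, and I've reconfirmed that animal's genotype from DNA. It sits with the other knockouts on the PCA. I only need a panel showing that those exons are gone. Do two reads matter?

No, two reads don't matter, so keep the animal and make your panel. Two against 6,000 is about 0.03% of the wild-type level, whereas a heterozygote would give thousands, and both the DNA genotype and the PCA agree that this is a knockout. A stray read or two is normal when libraries are sequenced together, usually from index hopping or trace carryover during preparation. There is no need to resequence.

For the figure, I would do the following:

1. Show coverage tracks across the locus, normalised to counts per million and all on the same y-axis scale, with the gene model and a bar marking the deletion underneath. Turn off per-track autoscaling, which would blow those two reads up into an apparent peak.
2. Add a small dot plot of normalised counts within the deleted exons, with one point per animal. Count only the deleted sequence, since any surviving exons may still be transcribed and would inflate a whole-gene count. A linear axis lets you plot the zeros as they are.
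3. Give the raw numbers in the legend, for example: "Knockout brains had 0 to 2 reads within the deleted exons (n = 5), compared with approximately 6,000 in each wild type."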